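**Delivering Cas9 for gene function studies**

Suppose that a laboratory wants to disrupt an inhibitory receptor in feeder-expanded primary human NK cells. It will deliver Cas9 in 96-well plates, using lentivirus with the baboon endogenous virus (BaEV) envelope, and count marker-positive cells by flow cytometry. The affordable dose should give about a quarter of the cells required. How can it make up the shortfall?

Thicken the medium to 3 centipoise (cP) with 56 kDa methylcellulose, using the published concentration for that grade. This raises BaEV transduction of expanded NK cells roughly five- to eightfold without detectable toxicity, and the benefit includes Cas9 cargoes. Five times more vector only about doubles transduction, while commercial enhancers mostly do less than thickening and add nothing to it. Keep the BaEV envelope, since thickening does not lift the NK maximum with VSV-G. Incubate cells and vector at 3 cP for 24 hours, wash, resume expansion and count on day nine.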